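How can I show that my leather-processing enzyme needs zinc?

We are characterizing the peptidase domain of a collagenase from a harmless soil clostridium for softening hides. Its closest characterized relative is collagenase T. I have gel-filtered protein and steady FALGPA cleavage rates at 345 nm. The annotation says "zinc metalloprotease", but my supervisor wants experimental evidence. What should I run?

The resemblance to collagenase T (ColT) matters, because its peptidase domain binds calcium near the catalytic zinc. Calcium-sparing 1,10-phenanthroline looks ideal for removing zinc, yet overnight exposure costs ColT about half its activity, and zinc, calcium or both fail to restore it. EDTA inactivation reverses when both metals return together.

1. Incubate overnight at 4 °C with 10 mM EDTA, alongside a mock.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Give both preparations no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.
4. Assay in matching buffers at 25 °C. Divide rates by that of mock given both metals, since gel-filtered enzyme may already be depleted.

Expect substantial activity after stripping, little gain from either metal alone and roughly fourfold rescue with both. For your lowest baseline, assay a stripped aliquot with 1 mM EDTA present.

Results are mixed between labs, and your homolog may differ, so pilot both chelators with all four additions and choose by recovery.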